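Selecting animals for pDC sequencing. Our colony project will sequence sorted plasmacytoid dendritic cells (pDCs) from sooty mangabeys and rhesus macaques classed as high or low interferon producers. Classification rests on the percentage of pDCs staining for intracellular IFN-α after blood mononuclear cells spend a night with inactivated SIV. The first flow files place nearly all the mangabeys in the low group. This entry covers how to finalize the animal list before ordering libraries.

The customary assay lets the response develop for about 8 hours before brefeldin A stops secretion. Mangabey IFN-α is strongly induced by 2 hours and fades sooner than macaque IFN-α, so much of it escapes before that block. Brief responders then get classed as low producers.

1. Redraw and process blood immediately, with matched handling. Waiting a few hours may weaken mangabey pDCs.
2. Add brefeldin A at 10 µg/mL 2 hours after the virus in both species. This matters most, because only retained cytokine stains.
3. Include unstimulated, microvesicle and 10 µM CL097 wells to establish background and responsiveness.
4. Harvest at 18 hours and rank animals within each species, since mangabeys normally run lower and vary widely.
5. Before labeling anyone low, compare 2-, 4- and 8-hour blocks on one draw, because direct evidence on block timing is thin. Also measure unblocked IFN-α mRNA at 2, 4, 8 and 18 hours. Strong early mRNA with weak staining calls for checking the timing before assigning that animal.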